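Where does a drink go if it doesn't become urine? I have been reading about rehydration scores, which assume that the body keeps it. Yet concentrated milk drinks can leave water in the bowel, to be lost in stool. Until that is measured separately, "retention" is swollen by something else entirely.

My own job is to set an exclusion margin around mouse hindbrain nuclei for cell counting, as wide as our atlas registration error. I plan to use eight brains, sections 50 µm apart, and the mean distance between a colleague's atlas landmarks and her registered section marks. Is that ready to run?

My distance is another mixed account. Her marking error hides inside it as stool water hides inside retention, although her marks have no effect on where cells are mapped. It can be several times the registration error, so I could discard many correctly assigned cells. A second marking would simply reproduce her habits.

Unlike stool, her contribution can't safely be subtracted, because the difference is noisy. Before fixing a margin, I'll simulate a stack from the atlas with saved, realistic distortions, register it with our usual settings, and have her mark it blind. I'll list annotator, algorithm and combined errors separately, treating the algorithm's as optimistic because simulated sections have no tears.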